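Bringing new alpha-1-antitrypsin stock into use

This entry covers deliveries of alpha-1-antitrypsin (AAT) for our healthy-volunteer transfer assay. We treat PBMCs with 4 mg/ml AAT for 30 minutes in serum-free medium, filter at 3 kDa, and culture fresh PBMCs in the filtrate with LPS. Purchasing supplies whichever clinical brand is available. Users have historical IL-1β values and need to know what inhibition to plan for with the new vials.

1. Look for a reducing step in manufacture, because inhibition tracks free Cys232. Zemaira has one and is thiol-rich, unlike Prolastin.
2. Measure thiols fluorimetrically after buffer exchange, because matching protein does not match thiols. Divide blank-corrected molarity by AAT molarity (77 µM at 4 mg/ml).
3. Compare with a known active lot, as no cutoff is validated.
4. Plan on essentially no inhibition from thiol-poor stock, even if it works against ATP-triggered release, where the ranking is reversed.
5. Pilot a thiol-rich lot before setting donor numbers, because historical effects may not transfer.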